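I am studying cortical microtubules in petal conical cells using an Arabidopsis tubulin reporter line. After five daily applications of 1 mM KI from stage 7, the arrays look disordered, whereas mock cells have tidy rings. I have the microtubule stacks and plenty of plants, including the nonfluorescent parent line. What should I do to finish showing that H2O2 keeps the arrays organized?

Arrays like these develop over days in cells whose reactive oxygen species are adjusting to the scavenger. H2O2 is made from superoxide, so removing it might seem to leave superoxide untouched. Yet repeated KI raises the superoxide signal in mature petals, by an unknown mechanism. Your disordered arrays could reflect either change, so measure both.

1. Use the parent line to avoid reporter fluorescence. Treat mock, 1 mM KI and 5 mM n-propyl gallate groups on your existing schedule. The gallate scavenges superoxide.
2. Harvest at stage 14, when both signals normally peak, and divide sibling petals between two dyes made in 50 mM phosphate buffer, pH 7.4.
3. Detect superoxide with 40 µM dihydroethidium (DHE) for 30 minutes, exciting at 514 nm and recording 520–600 nm.
4. Detect H2O2 with 10 µM CM-H2DCFDA for 30 minutes and three buffer washes, exciting at 488 nm and recording 500–570 nm.
5. Adjust DHE gain on the KI group, whose brighter petals could saturate at mock settings. Adjust CM-H2DCFDA gain on mock. Inspect the remaining groups and lock everything.
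6. Image the middle of the adaxial blade, avoiding the flat basal cells. Subtract background and express each treatment as a ratio to mock, separately for each dye.

KI should put DHE above one and CM-H2DCFDA below one, while gallate should lower DHE. Evidence for the rise comes only from images, and other labs' findings are mixed, so establish its direction and size in your plants. Neither dye is fully specific.

If both signals move, report that the disorder accompanies lower H2O2 and higher superoxide signals, without assigning a cause. One untested way forward is to titrate gallate into KI until DHE matches mock, then rescore the arrays in the reporter line. Stop at that level, since superoxide scavenging itself disturbs these cells.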